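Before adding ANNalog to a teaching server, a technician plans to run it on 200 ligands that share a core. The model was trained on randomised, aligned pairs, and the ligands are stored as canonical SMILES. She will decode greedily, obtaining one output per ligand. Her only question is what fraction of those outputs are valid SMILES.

Question 1. Which step matters most, and how should she carry out the test?

The essential step is to parse and sanitise every raw output, keeping failures in the denominator. She should first confirm that all 200 inputs parse, then submit the stored strings and let the decoder take its most probable token at each position. Any option that removes invalid outputs should be off, since it would hide the failures she is counting. She then passes each output to RDKit's MolFromSmiles with sanitisation on. An output passes if it yields a molecule containing at least one atom. Validity is the number that pass divided by 200.

Question 2. When would canonical inputs give a misleading picture of this model?

They would mislead if she were asking how many of a series' known scaffolds it can recover. On orexin-2 antagonists with a common core, ANNalog finds roughly two to four times as many when the input is written with the core first, and more again when the decoder is made to start with that core. For that purpose she would reorder the strings, force the prefix and sample thousands of outputs per ligand. Her shared core and the model's training make the present case look similar.

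Question 3. Does she need to change her inputs?

She does not, because validity under greedy decoding is all she is measuring. Nearly all outputs from canonical inputs are valid, and scaffold recall plays no part in that score. An output that keeps the input's scaffold passes just as well as one that reaches a different member of the series. Reordering atoms and supplying a prefix would add work aimed at a quantity she has not asked about. She should use the canonical SMILES as stored and report the valid fraction, stating the input format and decoding method.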